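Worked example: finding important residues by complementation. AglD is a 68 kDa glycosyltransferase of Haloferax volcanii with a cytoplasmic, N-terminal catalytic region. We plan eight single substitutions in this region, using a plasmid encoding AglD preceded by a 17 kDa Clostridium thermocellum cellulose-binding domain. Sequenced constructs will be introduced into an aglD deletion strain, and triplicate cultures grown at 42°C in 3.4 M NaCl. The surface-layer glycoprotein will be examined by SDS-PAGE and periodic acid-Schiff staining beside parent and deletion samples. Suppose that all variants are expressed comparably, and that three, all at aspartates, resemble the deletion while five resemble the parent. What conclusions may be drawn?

I'll start with the cellulose-binding domain, since it comes from a nonhalophile and sits beside the catalytic region in a cytoplasm containing molar salt. Besides acting as a tag, it might misfold, obstruct the enzyme or disturb membrane insertion. But five variants with the same tag restore the parental pattern, so the fusion works at this salinity and temperature. It could make a marginal variant somewhat weaker, and I'd include the unmutated fusion as a reference, but it cannot by itself explain three selective failures at comparable expression.

Next I consider the medium and plasmid. Salinity influences surface-layer glycosylation in Haloferax, but 3.4 M NaCl is an ordinary high-salt condition shared by every culture, and all eight variants experience the same vector and selection. The plasmid may also supply excess enzyme, allowing a partly impaired variant to look normal. That limits what I can say about rates, while still showing that the variant functions.

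Finally, I think about the gel and stain. SDS binds this acidic protein poorly, making its apparent mass unreliable, and periodate reacts with sugars other than the one dependent on AglD. Those effects would matter if I were calculating mass or sugar content. Here I'm matching the same protein to distinguishable parent and deletion samples handled identically, so they cannot plausibly create the split.

I conclude that the three aspartates are important for AglD function in vivo, since the substitutions reduce activity below what this assay detects. The other five substitutions are tolerated under these conditions, although those variants need not be fully active. The aspartates are good candidates for metal coordination, substrate binding or catalysis, but distinguishing those roles from a local folding requirement would take biochemical or structural work.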